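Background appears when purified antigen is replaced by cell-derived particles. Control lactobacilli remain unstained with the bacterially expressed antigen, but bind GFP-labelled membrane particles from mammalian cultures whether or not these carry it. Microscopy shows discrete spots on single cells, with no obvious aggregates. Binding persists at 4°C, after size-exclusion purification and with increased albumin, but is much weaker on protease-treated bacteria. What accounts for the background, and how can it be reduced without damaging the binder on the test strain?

The background most likely comes from native bacterial surface proteins, probably lectins, binding the producer-cell glycoproteins that the particles carry with or without antigen. Antigen independence and protease sensitivity fit that, while the microscopy and size-exclusion results argue against aggregates or free GFP. The bacterially expressed antigen lacks these glycans, and albumin does little because it doesn't compete for sugar-binding sites. Other adhesins, S-layer proteins and surface-associated enzymes could also bind mammalian proteins or lipids.

I'd first add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to PBS with 2% BSA, for samples and controls alike. It competes for mannose-binding lectins and should spare the binder, unless that recognises mannose too. Compare with and without sugar, looking for lower background with little change in capture. If background persists, titrate the sugar or try others, since strains may differ. Titrate the labelled particles down as well, since high-affinity binding often persists as background falls.

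If sugar isn't enough, block with unlabelled, antigen-negative particles from the same parental cell line. Preincubate the bacteria with a 10- to 50-fold excess for 30 minutes and leave them in during binding. This should occupy the native sites while leaving the binder free, provided those cells don't express the antigen endogenously.

In the same experiment, try a few competitors separately to identify the interaction. Suppression by 300 to 500 mM NaCl or 100 µg/mL heparin suggests charge or glycosaminoglycan binding. Suppression by 0.1% mucin suggests recognition of other glycans, and suppression by plain liposomes suggests lipid binding. Include whichever works in both binding and washes. Avoid detergents, which disrupt the particles, and protease, which would probably cut the binder too.

Test each condition on both strains with antigen-positive and antigen-negative particles, and choose the one giving the best antigen-dependent signal over background. Estimate capture as test minus control strain using antigen-positive particles, even with sugar present. Antigen-negative particles can be stickier, so subtracting their signal can understate capture. Staining the test strain with purified antigen provides a convenient check that the binder still works.

If competition isn't enough and the binder is covalently anchored to the wall, try stripping noncovalent surface proteins with 1 to 5 M LiCl for 15 to 30 minutes, then wash and recheck antigen binding and viability. The lasting fallback is a less adhesive host, such as Lactococcus lactis, or deletion of the responsible adhesin. Don't delete sortase if your binder relies on it for anchoring.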